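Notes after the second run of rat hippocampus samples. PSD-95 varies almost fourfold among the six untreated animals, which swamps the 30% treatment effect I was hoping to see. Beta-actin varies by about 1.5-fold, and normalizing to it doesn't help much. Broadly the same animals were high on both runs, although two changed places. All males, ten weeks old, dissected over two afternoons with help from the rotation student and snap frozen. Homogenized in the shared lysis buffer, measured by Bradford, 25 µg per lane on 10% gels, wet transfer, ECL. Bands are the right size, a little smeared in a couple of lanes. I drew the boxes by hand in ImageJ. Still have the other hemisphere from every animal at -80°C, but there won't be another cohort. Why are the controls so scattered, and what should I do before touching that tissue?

My best bet is uneven extraction. PSD-95 dissolves poorly in Triton and incompletely in RIPA, so variable amounts may have pelleted while actin stayed soluble. The same animals running high points to the samples more than the blot. Dissection differences or delays come next, then loading and quantification.

Before touching the other hemispheres, I'll do the following.

1. Check the buffer recipe and spin, and plot PSD-95 against afternoon, dissector and tissue weight.
2. Blot any saved pellets beside their supernatants. More pellet signal in the low animals would confirm extraction loss.
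3. Run 2.5 to 25 µg of pooled lysate to find the linear range, using identical boxes and total protein normalization, since actin may be saturated.
4. Practice on spare tissue, sonicating from frozen in ten volumes of 2% SDS and 50 mM Tris with inhibitors, then heating at 70°C for 10 minutes. I'll use BCA, because SDS disrupts Bradford.

Once replicate preps agree within 10 to 15%, I'll process each remaining hippocampus whole, blinded and in one session, then aliquot and run duplicates with groups mixed across gels. If the scatter tracks dissection, I'll include that batch in the analysis. With six per group, detecting 30% needs a between-animal CV of roughly 17% or less.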